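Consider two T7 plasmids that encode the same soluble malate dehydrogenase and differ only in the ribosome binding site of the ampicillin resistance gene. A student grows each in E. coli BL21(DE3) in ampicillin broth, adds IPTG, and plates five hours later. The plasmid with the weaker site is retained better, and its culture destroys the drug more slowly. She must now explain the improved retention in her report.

A quick answer would credit the surviving ampicillin, although it may contribute almost nothing. Even a weak marker can clear the drug before most production occurs. The student should repeat both inductions with and without ampicillin and calculate, for each medium, the weak construct's plasmid-bearing fraction minus the original's. A gain that shrinks without the drug supports a role for selection. A similar gain shows independence from selection and points, without proof, to the reduced cost of making β-lactamase. Until then, she should propose that cost as her leading hypothesis and report drug stability separately.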